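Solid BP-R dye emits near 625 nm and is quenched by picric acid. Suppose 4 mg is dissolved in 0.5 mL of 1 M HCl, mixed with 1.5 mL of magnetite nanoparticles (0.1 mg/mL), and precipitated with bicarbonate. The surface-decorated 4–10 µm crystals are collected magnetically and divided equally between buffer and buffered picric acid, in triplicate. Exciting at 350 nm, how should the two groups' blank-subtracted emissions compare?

A blank-subtracted quenching assay was devised for clear, dilute solutions. It assumes that both groups contain equal amounts of emitter and that light reaches it equally. Here the emitter is a crystal carrying a black solid, so the first question is whether enough fluorescence survives.

The preparation contains 0.15 mg of magnetite to 4 mg of dye, under 4% by mass and roughly 1% by volume. Magnetic collection may enrich this somewhat. To erase the signal, magnetite would have to shade most of each crystal or quench its interior. Contact quenching reaches only nanometres into crystals several micrometres across, and scattered surface particles leave much of the dye exposed. Any modest loss is also shared by both groups, so it will not remove their difference.

The assumption of equal illumination is weaker, because picrate absorbs strongly at 350 nm. At 0.1 mM its absorbance is roughly 1.4 per centimetre, which blank subtraction does not correct. Buffering, meanwhile, suppresses whatever part of the quenching depends on acidifying the dye. These effects influence the size and origin of the decrease, but neither would reverse it.

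The picric acid group should therefore emit less near 625 nm, while the buffer group remains clearly fluorescent despite the magnetite, provided the buffer is not itself acidic enough to dissolve the dye. The size of the drop depends on concentration and pH, and an absorbance correction is needed before assigning it to molecular quenching.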